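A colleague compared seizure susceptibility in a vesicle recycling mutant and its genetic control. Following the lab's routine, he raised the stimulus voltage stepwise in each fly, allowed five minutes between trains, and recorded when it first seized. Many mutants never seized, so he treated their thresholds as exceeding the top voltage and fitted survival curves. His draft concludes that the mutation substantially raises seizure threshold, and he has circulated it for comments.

Repeat the comparison with an added arm that starts well above the voltage at which responders usually seize. Assign new flies of both genotypes at random to the old or new schedule, for example 5 to 30 V or 20 to 30 V. Keep the step size, trains and rests the same, and verify giant fiber responses in flies that do not seize.

The survival analysis assumes that an unsuccessful train leaves a fly as it was. Yet such trains appear able to suppress subsequent seizures across a five-minute rest, and a mutant may be affected more than its control. A fly with an ordinary starting threshold could then finish the ladder and be recorded as extremely resistant. This rests on little evidence and does not hold for every strain, which is why these stocks need their own check.

The revision should lead with the fraction seizing, comparing genotypes by Fisher's exact test under each schedule. If the mutant resists both, lower susceptibility is a reasonable conclusion. If starting high removes the gap, he should drop the fitted thresholds and describe the resistance as dependent on the schedule.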